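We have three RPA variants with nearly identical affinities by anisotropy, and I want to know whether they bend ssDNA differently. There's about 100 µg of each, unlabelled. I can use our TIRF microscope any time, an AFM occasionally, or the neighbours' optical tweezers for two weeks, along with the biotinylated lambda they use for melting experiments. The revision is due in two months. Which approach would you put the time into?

I'd put the time into single-molecule FRET on the TIRF. The labels go on the DNA, it reports on shape at the scale of one RPA, and 100 µg (nearly a nanomole) is ample.

- Order the DNA now. Use a biotinylated 18 bp duplex with a tail of about 30 thymidines, Cy5 at the junction and Cy3 at the tip, so that one RPA fits. Get a second version with the dyes about 15 to 20 nucleotides apart, since RPA extends ssDNA and may push the first to insensitive, low FRET.
- In weeks two and three, establish conditions with wild type. Immobilise about 50 pM DNA on PEG slides and image at 50 to 100 ms per frame in 100 mM salt with Trolox and an oxygen scavenger. Titrate from 0.1 to 100 nM, and use a gel shift to find where a second RPA loads.
- In weeks four to six, compare the variants at single occupancy. Collect a few hundred molecules each on three separate days, always including bare DNA. That leaves a fortnight for writing.

Compare the positions of the bound peaks, since the overall mean also depends on occupancy. A reproducible shift of about 0.05 is measurable, and the traces may reveal switching between binding modes. Nearby protein can brighten Cy3 and mimic a shift, so check total intensity and confirm any difference with the dyes swapped. Report it as a change in DNA conformation, because one distance doesn't define a bend angle.

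The tweezers are better if the reviewer asked about long coated filaments or force dependence. However, lambda used for melting is often biotinylated on opposite strands, so it comes apart when fully melted. Merely overstretching it leaves both strands present, and if the protein couples them, they share the load and the tether shortens without any bending. You would need both biotins on one strand so you can remove the other, and making that could eat your fortnight. AFM can reveal gross compaction, but ssDNA is too floppy for reliable angles.

If surfaces give trouble, run the same constructs in a fluorimeter at about 10 nM.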